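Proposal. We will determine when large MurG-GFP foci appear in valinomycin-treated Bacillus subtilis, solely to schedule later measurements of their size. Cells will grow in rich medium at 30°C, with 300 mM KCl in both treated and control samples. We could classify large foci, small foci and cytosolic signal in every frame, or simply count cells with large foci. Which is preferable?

Review. Salt effects are the natural objection, but the matched control covers them.

Counting one striking feature is hazardous when several causes produce it and the aim is to tell them apart. Valinomycin clusters fluid domains, probably through MreB, leaving MurG in large membrane foci like those caused by lipid II binders. Identifying the response then depends on whether small foci persist, disappear or give way to cytosolic signal.

This proposal asks only when large foci are available to measure. Small ones may well survive, but that cannot change the answer. Use the simple count. Sample phase-dense cells every five minutes for half an hour, keep one size threshold throughout, and choose the earliest time that reliably provides enough foci.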